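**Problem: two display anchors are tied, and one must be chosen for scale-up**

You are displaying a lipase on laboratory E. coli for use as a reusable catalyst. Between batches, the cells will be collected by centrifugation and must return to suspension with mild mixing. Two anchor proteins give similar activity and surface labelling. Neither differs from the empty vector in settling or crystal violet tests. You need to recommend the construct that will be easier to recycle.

**Likely cause:** The tie comes from tests that never compact the cells. An anchor can leave suspended cells separate and biofilm staining unchanged, yet make a pellet slow to break up. Your process creates a pellet in every cycle.

**Action:** Compare release from pellets before choosing.

1. Bring both constructs and the vector control to OD600 0.5.
2. Centrifuge 5 mL of each in matching 15 mL tubes (about 3,200 × g, 5 minutes, 4 °C).
3. Move the tubes straight to a room-temperature roller at 33 rpm, with the liquid retained and pellets unbroken. Pipetting them apart erases the difference.
4. Measure upper-liquid OD600 at 0, 30, 45, 60, 90 and 120 minutes, then mix thoroughly to check for unequal growth or lysis.
5. Obtain trapezoidal curve areas from three or more independent runs, and apply one-way ANOVA with Tukey's test.

**Decision:** Favour the anchor with the reliably larger area, since it releases cells sooner. How well this predicts large-scale handling is unknown, so confirm the choice with your process centrifuge and mixer.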